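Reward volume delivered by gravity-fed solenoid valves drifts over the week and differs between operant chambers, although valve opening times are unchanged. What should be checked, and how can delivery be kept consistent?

The likeliest cause is changing head pressure. Flow depends on the height of the liquid surface above the outlet, so drops shrink as a reservoir empties and differ between chambers mounted differently. Valves also vary, so each needs its own opening time.

Weigh 100 deliveries per port at task-like intervals, taking 1 mg of water as 1 µL. Then refill to a fixed mark, repeat, and work through these checks.

1. If refilling restores the volume, the cause is head pressure. Use wide reservoirs at matched heights and top up daily, or use Mariotte bottles for constant pressure.
2. If repeat measurements are erratic, look for bubbles and prime the lines. Letting liquid reach room temperature first reduces them.
3. If output falls during a run, check that the reservoir is vented.
4. If output stays low, look for kinks, residue or biofilm. Flush with warm water daily when using sucrose or milk, clean weekly, and replace tired tubing.
5. If one port drips or remains inconsistent, swap its valve with a good one. Replace it if the fault follows, and otherwise check the line and power supply.

Afterwards, calibrate each valve at three or four opening times. Check weekly and recalibrate if it is more than 5 to 10% off target. If that tolerance can't be held, switch to syringe pumps.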